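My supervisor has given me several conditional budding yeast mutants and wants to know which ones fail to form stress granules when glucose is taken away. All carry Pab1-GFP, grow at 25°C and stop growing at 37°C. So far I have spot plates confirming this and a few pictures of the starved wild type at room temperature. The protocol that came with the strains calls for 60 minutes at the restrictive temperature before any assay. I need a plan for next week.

I need the proteins switched off in cells that can still make granules. Sixty minutes at 37°C can suppress that response by itself. Every mutant might then seem defective against its cool sample, yet none would stand out against heated wild type.

My default will be 10 minutes in medium prewarmed to 37°C, then 10 minutes in warm medium without glucose, with fed and 25°C controls. That timing has only narrow support, so I will first try wild type with 0, 10, 20, 30 and 60 minutes of heat. My measure is the percentage with foci when starved minus the percentage when fed, and it must stay near the unheated value. If it sags, I will cut the heat. Waiting longer in starvation risks scoring granules as they dissolve.

I will count blind, taking at least 100 cells per sample in three biological replicates, and call hits only where warming costs a mutant much more than it costs wild type. The others get an hour at 33°C and remain undecided until I confirm inactivation.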